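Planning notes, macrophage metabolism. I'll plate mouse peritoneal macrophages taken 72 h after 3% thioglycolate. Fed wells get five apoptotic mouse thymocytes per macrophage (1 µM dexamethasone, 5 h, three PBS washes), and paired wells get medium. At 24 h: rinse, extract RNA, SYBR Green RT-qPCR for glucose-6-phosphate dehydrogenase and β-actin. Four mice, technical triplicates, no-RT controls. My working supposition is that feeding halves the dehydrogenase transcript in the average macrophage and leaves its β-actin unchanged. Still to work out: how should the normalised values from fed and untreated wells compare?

The primers amplify mouse transcripts from either cell, so could thymocyte RNA skew the ratio? It would need to survive in quantity until harvest. Thymocytes are tiny, each holding very roughly a tenth or less of an elicited macrophage's RNA. Five could matter at the outset, but apoptosis degrades their mRNA within hours, engulfed cells are digested, and rinsing removes most of the remainder. By 24 h, their contribution should be minor beside a twofold change.

If my supposition holds, fed wells should give about 0.5 times the normalised value of their untreated partners, a ΔΔCt near +1. I'll average the triplicates and compare paired ΔCt values across the four mice.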